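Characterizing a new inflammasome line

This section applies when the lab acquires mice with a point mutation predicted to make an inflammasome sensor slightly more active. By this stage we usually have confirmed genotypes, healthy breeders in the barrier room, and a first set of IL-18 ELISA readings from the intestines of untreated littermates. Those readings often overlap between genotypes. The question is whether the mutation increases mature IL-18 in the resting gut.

Overlap in barrier mice is inconclusive, because normal flora induce enough IL-18 to conceal a mild mutation, even among littermates.

1. Check serum IL-18, since it may differ already and justify months of work.
2. Rederive heterozygous embryos germ-free, then intercross. This is the decisive step, because wild-type IL-18 nearly disappears without microbes while mutation-driven IL-18 can persist.
3. Monitor isolators by culture and 16S PCR until harvest, since contamination can restore the background.
4. Include both genotypes from both housing conditions, matched for age and sex, because some phenotypes need microbes.
5. Snap-freeze flushed, weighed, whole ileum and colon, as epithelium alone may show only precursor.
6. Assay everything together, per milligram of tissue, and blot individual mice. Only a stronger 18 kDa band demonstrates more mature cytokine.
7. Subtract the barrier genotype difference from the germ-free one in each segment. This interaction tests whether flora hid the effect.

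The evidence behind this practice is limited, so verify that wild-type levels really fall. Skip rederivation if barrier tissues already differ clearly.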